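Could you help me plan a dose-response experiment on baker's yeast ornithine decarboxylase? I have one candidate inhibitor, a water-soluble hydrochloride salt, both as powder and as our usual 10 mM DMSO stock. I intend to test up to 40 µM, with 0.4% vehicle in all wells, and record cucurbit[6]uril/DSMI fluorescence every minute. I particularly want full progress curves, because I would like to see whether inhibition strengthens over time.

Make a fresh stock from the powder in water. DMSO competes with DSMI for the cucurbit[6]uril cavity, and roughly 0.056% halves the fluorescence. Your 0.4% would leave about an eighth, flattening all the curves however carefully you match the vehicle.

Use dilute buffer, such as 10 mM Tris, and check that the highest dose doesn't shift the pH. Then test every dose without enzyme. This is especially important for an amine salt, which may bind the host itself. Brightness and the response to added putrescine should resemble those of reporter alone. If they do, you can read a slower decline as inhibition.

Should you have to use DMSO, stay at or below about 0.005% during measurement. Treat that as a tentative figure and titrate the solvent against your own reporter, with and without saturating putrescine. Keeping 0.4% would mean running the reaction separately and promptly reading timed portions diluted at least 80-fold into reporter. In that case, first confirm detection of the diluted product using standards with matching ornithine and solvent.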